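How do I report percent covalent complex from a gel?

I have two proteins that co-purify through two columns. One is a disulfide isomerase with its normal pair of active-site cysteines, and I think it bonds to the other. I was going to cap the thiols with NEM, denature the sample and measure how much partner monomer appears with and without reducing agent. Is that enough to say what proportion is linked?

Treat that measurement as a floor, and check it against both the co-purification ratio and an isomerase whose resolving cysteine is changed to alanine. That second cysteine can survive NEM and cut most of the links once SDS unfolds the protein. Burial is the likely explanation, though unproven structurally, and longer blocking is unlikely to help.

Run both complexes with matched loading and compute 1 − (nonreduced monomer ÷ reduced monomer). Equimolar partners, weak wild-type linkage and strong mutant linkage suggest loss during preparation. Report all three, because the mutant alone can exaggerate normal occupancy.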